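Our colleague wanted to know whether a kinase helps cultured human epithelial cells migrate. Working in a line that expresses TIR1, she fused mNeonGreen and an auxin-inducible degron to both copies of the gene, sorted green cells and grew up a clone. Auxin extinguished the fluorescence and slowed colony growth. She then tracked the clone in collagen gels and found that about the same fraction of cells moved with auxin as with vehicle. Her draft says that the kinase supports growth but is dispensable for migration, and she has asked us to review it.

Rebuild the line with only a linker, a minimal degron and an HA epitope, unless the green clone proves to migrate as well as its untagged parent. A fluorescent protein can partly disable its fusion partner. If migration needs high kinase activity, her vehicle control may already behave like a knockdown, leaving auxin nothing to reduce. Lost fluorescence does not exclude this, and neither does the colony result, because growth may need much less activity.

1. Leave the fluorescent protein out of the repair template. She is tracking whole cells and has no need to image the kinase live.
2. Enrich edited cells with a separately expressed drug marker, or sort on transient fluorescent Cas9. Then clone and genotype.
3. Confirm depletion by immunoblotting for HA, and choose the treatment time from a time course.
4. Run the TIR1 parent and the tagged line side by side in the same collagen assay, each with vehicle and auxin. Include the green clone too. Score the fraction moving, since cells that still move may do so at normal speed.
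5. Collect at least three biological replicates. With P for the untreated parent, V for the tagged line with vehicle and I for that line with auxin, calculate the tagging cost, 1 − V/P, and the depletion effect, 1 − I/V. Look for a cost near zero and no auxin effect on the parent.
6. If V is well below P and I resembles V, do not call the kinase dispensable. Shrink or relocate the tag, or use an independent perturbation.

The evidence that tag size causes this problem is thin, and even a small tag can do harm, so the new line needs the parental comparison as much as the old one. Many fluorescent fusions work well, and if hers passes in collagen she can keep it.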